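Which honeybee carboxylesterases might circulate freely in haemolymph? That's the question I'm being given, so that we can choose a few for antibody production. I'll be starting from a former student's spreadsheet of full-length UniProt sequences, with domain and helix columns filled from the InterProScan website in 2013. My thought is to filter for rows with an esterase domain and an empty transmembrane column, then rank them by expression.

I shouldn't filter on that empty column yet. The website at that time could omit terminal helices when a sequence was identical to a UniProt entry, and all of these are. The experience comes from BACE-family proteases and may or may not carry over to bee esterases, but repeating a prediction costs far less than raising an antibody against the wrong protein.

I'll relabel the blanks "undetermined" and feed the original sequences to TMHMM and SignalP themselves. Comparing that output with the spreadsheet will show whether any helices were missed. Testing today's website with a control protein wouldn't answer this, because these cells were filled by the old one.

A helix after the esterase domain, near the C-terminus, points to an anchor and takes the protein off my list. A helix at the very beginning may just be the signal peptide I'd expect on a circulating enzyme, so I'll consult SignalP there. Then I'll rank by expression the complete proteins that have a signal peptide and no anchor in the new runs.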